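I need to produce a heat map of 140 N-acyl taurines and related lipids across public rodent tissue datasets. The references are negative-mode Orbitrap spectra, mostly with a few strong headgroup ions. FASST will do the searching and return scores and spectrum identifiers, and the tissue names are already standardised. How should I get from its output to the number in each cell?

What will those scores actually describe? They measure agreement between pared-down spectra, whereas I care about agreement between the measurements themselves. Paring down probably hides the peaks that would expose a poor match. With my queries, an unrelated scan could pass on headgroup-like ions alone, and I'd colour in tissues on next to no evidence. Most of the hits could be like that, far too many to weed out by viewing mirror plots.

So I'll treat the output as candidates and rescore all of it. I'll retrieve each original scan, put aside the unavailable ones, and compute the cosine from complete peak lists at 0.02 Da. My starting rule will be above 0.7 with three matched ions, with manual review for sparse spectra. After logging survival per query, I'll join the tissue names and fill each cell with the number of samples holding a surviving match.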